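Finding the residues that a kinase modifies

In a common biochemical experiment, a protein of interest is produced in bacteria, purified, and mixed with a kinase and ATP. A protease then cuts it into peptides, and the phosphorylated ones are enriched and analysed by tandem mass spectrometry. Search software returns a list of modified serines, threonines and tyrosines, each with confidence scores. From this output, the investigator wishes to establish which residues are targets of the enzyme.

The list alone cannot establish this, because recombinant substrate may yield phosphosites without the enzyme. Host phosphorylation, contaminating kinases and carryover are possible sources, and enrichment brings traces into view. Background can make up as much as about half of a list, but findings vary between laboratories, so measure it for each preparation.

Set up at least three complete reactions and three containing only substrate and ATP, all from one batch. Add a standard such as β-casein, then digest, enrich, measure and search them alike, running controls first. Replication is essential because background is intermittent. A site with detection probability p is missed by n independent controls with probability (1 − p)^n. For p = 1/3, one control misses it two times in three, and three controls still miss it 30% of the time.

For this reason, integrate phosphopeptide peaks even in runs lacking an identification, and normalise them to the standard. Attribute a residue to the kinase only when its signal reproducibly rises above the controls, and publish the control results beside it.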